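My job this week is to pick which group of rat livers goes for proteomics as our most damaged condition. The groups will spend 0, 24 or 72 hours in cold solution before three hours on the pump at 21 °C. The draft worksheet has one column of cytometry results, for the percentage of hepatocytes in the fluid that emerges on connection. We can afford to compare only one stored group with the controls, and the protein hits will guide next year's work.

That column could send the wrong tissue for proteomics. Severe cold injury yields intact hepatocytes late, so the earliest fluid can make moderate damage look worst. I will base the choice on what accumulates throughout perfusion. After diverting 100 ml, we will circulate about 400 ml for the full three hours and collect it, mixed, before any rinse. I will calculate 100 × hepatocytes / whole nucleated cells and select the highest group. Since this measure is only lightly tested, I will also look for poor bile output before committing.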